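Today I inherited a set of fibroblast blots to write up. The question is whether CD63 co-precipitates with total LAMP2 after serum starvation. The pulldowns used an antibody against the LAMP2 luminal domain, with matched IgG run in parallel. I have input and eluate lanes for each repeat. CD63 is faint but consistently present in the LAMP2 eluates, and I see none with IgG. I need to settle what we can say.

LAMP2 isoforms share their luminal domain, so assigning a partner to one of them usually rests on a tail antibody being selective. That would worry me if we were claiming a LAMP2B partner using ab18529, which can also collect LAMP2A and its associated CD63. Our antibody is meant to collect every isoform, however, and our question concerns total LAMP2. The answer holds whichever isoform carries CD63, so I need no isoform blots or knockouts. I will assemble the input, IgG and eluate panels and write that CD63 co-precipitates with LAMP2.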